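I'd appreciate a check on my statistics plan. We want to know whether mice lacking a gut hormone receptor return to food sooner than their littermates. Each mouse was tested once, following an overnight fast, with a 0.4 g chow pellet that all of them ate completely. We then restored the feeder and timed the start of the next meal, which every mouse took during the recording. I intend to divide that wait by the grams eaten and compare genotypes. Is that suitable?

Dividing the wait by meal size gives the usual satiety ratio, which misleads when animals eat meals of varying size on top of undigested food. The denominator then misses part of the gut's load, and baseline waiting inflates the scores of small meals. For that kind of record, I would estimate fullness with a square-root emptying model and regress intervals on it.

Your mice each ate the same single pellet after fasting. They had essentially no leftovers and share one denominator, so your plan is sound.

1. Calculate each wait from the end of the pellet to the next meal, using one meal criterion throughout.
2. Divide by 0.4 g, which changes only the scale.
3. Plot one point per mouse and compare genotypes with Welch's t test, using logarithms if the waits are strongly skewed.
4. Report the effect with its confidence interval, and give the waits in minutes too.

Shorter waits would show that the mutants resume eating sooner after this standard meal. Describe that as a result in fasted mice, since spontaneous feeding may differ.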